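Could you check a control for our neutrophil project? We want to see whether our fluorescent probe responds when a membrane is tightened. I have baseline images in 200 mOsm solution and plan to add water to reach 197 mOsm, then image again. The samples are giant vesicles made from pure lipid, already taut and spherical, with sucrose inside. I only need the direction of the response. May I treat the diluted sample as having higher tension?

Go ahead, and treat the intact vesicles as more tense. Dilution can mislead in living cells, such as stimulated HL-60 cells, which may compensate even for halved osmolarity. Results there vary by lab, so check tether forces across doses when you move to neutrophils. Your taut lipid spheres, however, have neither spare membrane nor active volume regulation, so incoming water must stretch the bilayer. Add about 15 µL of water per mL, mix gently, and image the same vesicles again. Leave out any that leak or burst, since that releases tension.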